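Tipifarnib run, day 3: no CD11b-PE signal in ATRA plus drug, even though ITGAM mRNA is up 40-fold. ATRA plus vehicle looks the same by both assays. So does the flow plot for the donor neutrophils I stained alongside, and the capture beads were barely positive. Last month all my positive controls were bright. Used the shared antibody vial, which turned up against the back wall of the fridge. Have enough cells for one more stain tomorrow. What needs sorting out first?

Replace the antibody first. It probably froze against the fridge wall, which damages PE. Negative neutrophils and barely positive beads point to the reagent, so this run doesn't show a differentiation block.

Get a new or recently validated vial and test it beside the old one on capture beads before using your cells. If only the replacement is bright, go ahead. If both are dim, run cytometer QC beads and check the laser, PE filter and voltage against last month's settings. CD11b in another color is your fallback.

Tomorrow, include fresh neutrophils, a viability dye and, if available, untreated cells, and record it as day 4. Store the new vial in the dark, away from the back wall, and warn the other users.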